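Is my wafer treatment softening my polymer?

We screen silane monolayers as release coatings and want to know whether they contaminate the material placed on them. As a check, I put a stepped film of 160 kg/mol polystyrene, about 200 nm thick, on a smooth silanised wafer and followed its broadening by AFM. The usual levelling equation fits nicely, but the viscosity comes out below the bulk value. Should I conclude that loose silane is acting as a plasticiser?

Not yet, because wall slip also lowers apparent viscosity, by roughly 1 + 3b/h₀ for slip length b and mean thickness h₀. On amorphous fluoropolymer, polystyrene above roughly 100 kg/mol retains b ≈ 300–350 nm during slow levelling, a scale set by monomer size times monomers between entanglements. Evidence for silanes is thin, so calibrate yours. Anneal an identical film on bare silicon alongside, fit its surface tension/viscosity ratio with b = 0, then fix that ratio and fit only b on silane. Repeat at several thicknesses. A constant b points to slip.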